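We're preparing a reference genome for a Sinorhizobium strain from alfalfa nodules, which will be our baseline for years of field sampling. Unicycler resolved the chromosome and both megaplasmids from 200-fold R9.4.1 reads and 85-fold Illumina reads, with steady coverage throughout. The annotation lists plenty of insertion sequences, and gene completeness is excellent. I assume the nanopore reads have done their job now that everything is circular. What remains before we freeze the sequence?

Those nanopore reads still have work to do. They can distinguish insertion sequence copies that Illumina reads confuse, so they may correct mistakes that would otherwise stay in your baseline.

First, give the Unicycler assembly one round of medaka, selecting the model for the basecaller you used. Your completeness score may fall, because a draft with tens of errors will now have perhaps a couple of thousand. Most are wrong homopolymer lengths, which short reads fix easily.

Next, put that result through NextPolish four times with the Illumina data. This step is essential. The combination can bring you down to a few errors, where going directly to NextPolish generally leaves a few dozen. If your field comparisons will use only SNPs and ignore indels, expect a smaller gain and consider finishing with Polypolish or POLCA instead.

Finally, test the choice, since these expectations have not been verified for rhizobia. Prepare a second finished genome that omits medaka, align the two, and examine both kinds of reads wherever they conflict, particularly in insertion sequences and homopolymers.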